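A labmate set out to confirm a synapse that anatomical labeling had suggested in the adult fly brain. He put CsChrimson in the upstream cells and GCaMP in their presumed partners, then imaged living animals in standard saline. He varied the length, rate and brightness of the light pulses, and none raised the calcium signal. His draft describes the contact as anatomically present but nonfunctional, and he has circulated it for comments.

Flat traces like these can arise when a contact transmits nothing, but also when it works and the surrounding brain inhibits the pathway enough to erase any detectable calcium rise. Changing the pulses may never separate those cases. The draft needs a recording with inhibition removed, provided the connection does not itself use the receptors being blocked.

I recommend the following sequence.

1. Focus on dendrites at the contact, treating axons separately because their signal may stay ambiguous. Keep sexes and mating states apart, and check stimulation on a known target if possible.

2. Collect a reference in carbogenated saline, using four 5 s trains, 20 s apart, of 10 ms red pulses at 40 Hz.

3. Most importantly, incubate the brain for 15 minutes with 150 µM picrotoxin, against GABA-A receptors and glutamate-gated chloride channels, and 50 µM CGP54626, against GABA-B receptors. Stimulate again without washing out. Also test 300 µM picrotoxin with the same CGP54626, which can give a larger signal. Dose evidence is limited to one connection. Save tetrodotoxin and excitatory blockers until something responds.

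4. Treat flies without retinal or without the driver identically, along with any that lack the contact. The drugs release spontaneous events that could pass for transmission, so require locking to the stimulus.

5. Compute ΔF/F = (F − F0)/F0, where F0 is the mean between 10 s and 0.2 s before onset. Take the integral from onset through 1 s past offset, relative to the final prestimulus second. Average each fly's trials, and compare about 10-20 flies per group using Holm-corrected Mann-Whitney tests.

If only the experimental flies respond, he can describe a functional pathway that was suppressed in his preparation, showing the drug-free data alongside. That would not establish a monosynaptic link, the site of inhibition or gating by internal state. If nothing appears, he should write that no response was detected and function remains undetermined.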